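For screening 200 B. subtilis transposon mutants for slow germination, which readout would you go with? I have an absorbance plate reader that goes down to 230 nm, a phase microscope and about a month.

I'd use the fall in OD600 in 96-well plates, with phase microscopy to confirm hits. It's cheap, gives kinetics and picks up both early and cortex defects.

1. In the first week, pilot with wild type and, ideally, a gerA mutant. Then sporulate the library on Schaeffer's agar or in well-aerated deep-well plates for three days at 37°C.
2. Wash three or four times in cold water and check under phase. Poor sporulators mimic slow germinators, so flag them for further cleaning.
3. Heat activate at 70°C for 30 minutes, cool, and adjust to a plate reading of about 0.5 in 25 mM HEPES, pH 7.4.
4. Add 10 mM L-alanine and read every two minutes for two hours at 37°C with shaking. Run duplicates, with wild type and no-germinant wells on every plate. Repeat with AGFK to catch GerB and GerK defects.
5. Normalise to starting OD and rank by maximum rate and lag. Wild type should lose 50 to 60%.

Keep the last ten days for retesting from fresh spores and starting backcrosses. Supernatant A270 is useful then, because normal DPA release with a poor OD drop points to cortex hydrolysis, but it needs UV plates and clean spores. If washing 200 preps proves too much, prescreen colonies with a tetrazolium overlay, accepting that it misses mild defects.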